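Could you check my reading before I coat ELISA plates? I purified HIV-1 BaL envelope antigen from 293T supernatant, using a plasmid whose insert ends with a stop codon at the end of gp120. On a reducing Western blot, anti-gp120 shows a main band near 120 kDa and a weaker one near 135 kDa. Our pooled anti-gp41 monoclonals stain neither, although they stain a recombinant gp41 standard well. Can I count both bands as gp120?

Yes, count both as gp120. An upper band needs more care when cells express full-length Env, because uncleaved gp160 can run near 140 kDa and escape an anti-gp41 pool that stains free gp41 well. That situation calls for an antibody to the membrane-proximal external region of gp41. Your insert stops before gp41 begins, so these cells cannot make gp160, and the extra blot would have nothing to find. Differences in glycosylation are the reasonable explanation for your doublet. Measure the protein concentration and coat your plates as planned.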